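An aquaculture ecologist would naturally assume that tank water stays microbiologically disturbed after antibiotic treatment. At low doses, however, its bacterial community can look like that of untreated tanks within a week or so of the last dose, possibly because exchanged water carries off drugs and bacteria.

The general point is that a comparison has a lifetime. If ongoing change brings two groups together, a late resemblance says little about how far apart they once were.

**Exercise**

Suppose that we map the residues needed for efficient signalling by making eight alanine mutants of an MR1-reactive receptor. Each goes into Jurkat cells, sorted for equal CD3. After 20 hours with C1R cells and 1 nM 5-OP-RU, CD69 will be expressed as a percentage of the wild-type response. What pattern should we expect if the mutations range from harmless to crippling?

**Solution**

Wild type corresponds to the untreated tank, each mutant to a treated one, and the 20-hour harvest to the sample taken after washout. Nothing has to be washed away here, however. Wild-type CD69 levels off, giving impaired receptors time to approach it.

Dead receptors should stay negative, but partly impaired ones may score near 100%. The map would then show a few essential residues and overlook others that contribute substantially.

Move the harvest to about four hours, because overnight coculture can hide an early sensitivity loss of about tenfold. Stop the mutants, wild type and anti-CD3 controls together, and record intensity alongside percentage positive. Check in a 2, 4, 6 and 20-hour pilot that wild type is still rising at your chosen time. Mutants that were merely catching up should then fall below it.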